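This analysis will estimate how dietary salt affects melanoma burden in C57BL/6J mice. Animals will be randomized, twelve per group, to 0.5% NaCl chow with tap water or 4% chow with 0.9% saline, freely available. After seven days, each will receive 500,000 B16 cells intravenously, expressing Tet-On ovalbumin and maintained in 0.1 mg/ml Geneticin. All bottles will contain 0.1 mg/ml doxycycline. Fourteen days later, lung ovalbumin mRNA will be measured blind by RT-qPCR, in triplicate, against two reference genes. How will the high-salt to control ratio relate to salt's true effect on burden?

Your readout is the number of tumour cells multiplied by the ovalbumin mRNA in each, and the second term depends on doxycycline dose. The bottles share a concentration, but the mice will not drink the same volume. Animals on 4% salt chow plus saline will probably drink roughly two to four times as much, and take in correspondingly more doxycycline. That would be harmless if induction were saturated, but 0.1 mg/ml is a low dose, so expression probably still rises with intake. Reference genes cannot correct for this.

Extra ovalbumin could also make the tumours more visible to T cells and reduce their growth. However, to cancel the inflation, it would have to cut burden by as much as expression rises. B16 presents antigen poorly and both groups express ovalbumin, so I expect this to be the smaller effect over fourteen days.

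The ratio will therefore most likely be higher than salt's true effect on burden, plausibly by twofold or so as a rough estimate. No effect could look like promotion, and real protection could be hidden or reversed. Give doxycycline by body weight, or omit it if you don't need the antigen, and measure burden by histology or genomic qPCR for the transgene.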